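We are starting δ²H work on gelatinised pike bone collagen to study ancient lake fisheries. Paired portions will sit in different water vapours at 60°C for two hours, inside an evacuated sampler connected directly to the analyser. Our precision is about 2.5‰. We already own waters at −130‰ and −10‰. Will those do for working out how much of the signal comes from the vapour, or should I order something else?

Only about 6% of bone collagen hydrogen, roughly 5–10%, exchanges during this kind of online treatment. Your 120‰ gap would therefore separate the portions by about 7‰, just twice the uncertainty of their difference. Order an enriched water near +920‰. The resulting 1050‰ gap should give about 60–65‰.

Your present waters might look adequate if you assumed the often cited 17–25%. Those values are mainly from offline work and may include re-adsorbed moisture. They overpredict your signal even when halved.

Run 0.3–0.4 mg portions in silver alongside open keratin, caffeine and sealed reference waters, removing residual vapour and excluding air before analysis. For every fish, obtain f by dividing the difference between portions by α times the water gap, where α is your stated fractionation factor. The corrected value is (δtotal − f × δex)/(1 − f), with δex = α(δwater + 1000) − 1000.

The low fraction has not appeared consistently across laboratories, so try several spare pike extracts before committing scarce material.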